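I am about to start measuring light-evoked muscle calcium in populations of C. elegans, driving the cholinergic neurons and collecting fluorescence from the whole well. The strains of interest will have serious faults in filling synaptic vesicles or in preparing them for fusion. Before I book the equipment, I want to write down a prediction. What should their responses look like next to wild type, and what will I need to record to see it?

My instinct says less transmitter, smaller peak, but I shouldn't count on that. With sustained stimulation of pooled worms, the loading mutant *unc-17(e113)* and the priming mutant *unc-13(e1091)* both reach normal peaks. What gives them away is an earlier decline. If I kept only the maximum, I would pass both as healthy.

So the recording has to be long. I'll use cholinergic ChR2(C128S) and muscle RCaMP, about 1,000 animals per well, continuous 590 nm imaging light, and 120 seconds of blue light at 1.4 mW/mm². After taking off the baseline and the blue-light fluorescence offset, I'll save each raw peak and calculate N(t) = ΔF(t)/ΔF(peak), using that well's own peak. On this plot I expect *unc-17* to drop below wild type after roughly 20–25 seconds.

Can my equipment resolve that? I need to know before running unknowns. I'll put *unc-17(e113)* beside two wild-type pools, in three replicates, at both standard and dimmer blue light. Matching peaks with a consistently earlier fall will tell me that peak scoring misses the defect. Peaks that part only under dim light would suggest that the stronger stimulus was masking it. If the fall lies within the wild-type spread, I can't use it to score that strain.

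Assuming the curves separate, I'll probably want a single value. My first attempt will be the average of N(t) over 90–120 seconds, which I'll validate with fresh controls.

I won't predict an early fade for every strain. The priming mutant *unc-18(e234)* doesn't have one, so a normal shape can't clear a candidate. Nor will a fade tell me which step is broken, as recycling mutants can fade too.

My prediction, then, is that the peaks may be ordinary and that some strains will fall away early. I'll book enough time for full two-minute recordings and give the first session to the controls.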